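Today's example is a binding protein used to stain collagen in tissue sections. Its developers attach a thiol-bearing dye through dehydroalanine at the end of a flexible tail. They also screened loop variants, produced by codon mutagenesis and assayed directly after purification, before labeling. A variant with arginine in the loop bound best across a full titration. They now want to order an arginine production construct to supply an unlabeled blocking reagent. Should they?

Some of you heard dehydroalanine and hesitated, so let us recall when hesitation is earned. Suppose you create a loop residue by thiol addition to dehydroalanine, see better binding, and then try to replace it with its natural lookalike. Your hit contained both D and L configurations at that position, and its loop had been through reactions that might have altered its shape. The translated replacement shares none of that history, and you should be prepared to lose the improvement.

Now ask which molecule gave the result in front of us. The arginine came from a codon. Binding was measured before anyone performed the labeling chemistry. The winning protein was therefore an ordinary translation product, and the production strain will make the same thing. Nothing has to carry over from a chemical adduct.

So yes, they should order the construct. They can express it, purify it, and check the first lot's mass and binding curve against the screening sample. Chemically treated controls would add nothing to this decision.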